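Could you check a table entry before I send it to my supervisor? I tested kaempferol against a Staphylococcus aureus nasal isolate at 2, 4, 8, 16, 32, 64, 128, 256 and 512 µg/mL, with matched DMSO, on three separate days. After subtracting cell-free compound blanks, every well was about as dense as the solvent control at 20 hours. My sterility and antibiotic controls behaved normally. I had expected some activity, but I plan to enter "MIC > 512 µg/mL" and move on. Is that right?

Readings like yours arise when no tested concentration holds the bacteria back through the incubation. Growth at the top dose can mislead when it is the only evidence, because some flavonols inhibit S. aureus in a narrow band and allow growth again at two to four times their MIC. Someone who tests only high doses, or uses tenfold steps, can miss that band.

You covered 2 to 512 µg/mL in twofold steps and found growth in every well. There is no gap in which such a band is likely to hide, so your reading is right.

1. Enter "MIC > 512 µg/mL" as planned.
2. Add a footnote giving the isolate, medium, DMSO concentration, dilution range and 20-hour endpoint.
3. File the individual readings and go on to your next compound.

Your result is plausible, since kaempferol gives no measurable MIC against some isolates and findings vary between laboratories. Keep the conclusion to this isolate, and check any new strain with the same series. This entry needs no further experiment.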